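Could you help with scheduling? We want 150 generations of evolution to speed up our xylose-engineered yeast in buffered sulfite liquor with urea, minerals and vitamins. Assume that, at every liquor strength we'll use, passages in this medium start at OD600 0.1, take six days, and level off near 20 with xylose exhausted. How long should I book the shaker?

Many would worry about crowded inocula riding out the inhibitors without adapting, but your starting density is low enough.

A calendar built entirely on a cheap medium raises another question, because undernourished cultures can quit with fuel remaining. In sulfite liquor, mineral-fed yeast can stop before xylose, probably escaping selection for its use. That would give you fewer generations per passage and the wrong winners, and would justify putting most lines on yeast extract.

It depends on an early stop, however, and your cultures finish their xylose at every strength. Each passage already includes the phase you want to improve.

Keep your medium and use the ordinary arithmetic. A 200-fold increase is about 7.6 doublings, so 150 generations takes 20 passages. At six days each, book 120 days, and transfer as growth levels off.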